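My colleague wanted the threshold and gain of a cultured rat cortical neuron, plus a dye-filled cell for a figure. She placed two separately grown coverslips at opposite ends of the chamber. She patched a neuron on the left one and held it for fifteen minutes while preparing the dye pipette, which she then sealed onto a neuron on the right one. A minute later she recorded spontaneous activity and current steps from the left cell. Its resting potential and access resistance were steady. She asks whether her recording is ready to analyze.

It is ready. A recording made a minute after a seal is a concern when the measured neuron is the one just sealed or shares a local network with it. The pipette's mechanical push can then send a calcium wave from cell to cell, apparently through gap junctions, and responding neurons stay more excitable for minutes. That arrangement calls for a pause of five to ten minutes.

Here the dye pipette landed on a separately grown coverslip at the far end of the chamber. No cells join the two cultures, and sharing a bath does not carry the wave between disconnected networks. The measured neuron's own seal was already about sixteen minutes old. The newly sealed cell supplies only a picture.

She can therefore analyze the data in the ordinary way.

1. Confirm that resting potential, access resistance and bridge balance meet the lab's normal criteria.
2. Divide the number of spontaneous spikes by the duration of that recording, using the whole stretch.
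3. Find the smallest current step that evokes a spike. Read the voltage threshold of its first spike using the lab's usual criterion, such as the point where the rise exceeds 20 mV/ms.
4. Divide the spike count in each step by the step duration, and plot that rate against injected current.
5. Fit a line to the rising, approximately linear part of the plot, and report its slope as the gain in Hz/pA.
6. Report the values with the culture age, bath temperature and whether the liquid junction potential was corrected.

She has no reason to discard the opening sweeps or repeat the experiment with a longer delay. The cell can join the rest of her data set.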